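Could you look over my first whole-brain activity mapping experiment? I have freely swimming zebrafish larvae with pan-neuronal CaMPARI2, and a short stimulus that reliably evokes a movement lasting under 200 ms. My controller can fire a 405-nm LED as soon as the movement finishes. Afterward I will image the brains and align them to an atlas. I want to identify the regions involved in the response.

Firing the LED that soon risks a patchy map that leaves out real responders. The indicator's readiness to convert appears to lag behind the behavior, with better labeling around 500-750 ms after the stimulus than at 250 ms. Here is what I would do.

1. Program a 250-ms exposure to begin 750 ms after each stimulus. This is the most important change.
2. Repeat about 100 times at 45-s intervals. Measure the irradiance, aiming near 1.1 W/cm².
3. Run control siblings whose exposure finishes at stimulus onset, and make sure they respond at a similar rate. This matches both light dose and behavioral state.
4. For every fish and atlas region, report log2(R / median control R), where R is red divided by green.

Experience with this delay is mixed across labs, so verify it before the main run. Assign about ten larvae each to onsets of 250, 500, 750 and 1,000 ms. Judge them on regions you have already listed as likely responders, and favor high enrichment with little scatter between animals.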